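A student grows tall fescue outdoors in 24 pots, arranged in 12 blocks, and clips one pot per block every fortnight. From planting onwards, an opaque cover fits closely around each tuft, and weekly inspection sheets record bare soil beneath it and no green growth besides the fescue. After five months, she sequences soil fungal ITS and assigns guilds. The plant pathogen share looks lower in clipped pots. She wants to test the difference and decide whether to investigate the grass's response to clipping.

Question 1. Can she use the summed pathogen share as her response variable?

Yes. The guild label only says that a fungus typically attacks some plant, so trouble arises when pots support a second host. Moss, for example, often persists after weeding, and one of its parasites can produce an apparent treatment effect on the whole guild. In such pots, one checks the leading taxa's hosts and repeats the analysis without them. Her soil was covered throughout, and the inspections found only fescue. There is no second plant to account for, so she can analyse the guild intact.

Question 2. How should she carry out the comparison?

First, she checks sequencing depth and extraction blanks. Second, she divides pathogen reads by total fungal reads for each pot. Third, she subtracts the unclipped share from the clipped share within each block, giving 12 differences. Fourth, she plots these to check for strong skew or outliers. If they are roughly normal, she uses a paired t test, with a 95% confidence interval of the mean difference ± 2.20 × s/√12, where s is the standard deviation of the differences. Finally, she identifies the responding genera using negative binomial models that include block and sequencing depth, with false discovery rate correction. An abundant genus stays in the total, because abundance alone is no reason to discard it.

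Question 3. What may she conclude if the interval lies wholly below zero?

She may report that clipping reduced the relative abundance of putative plant pathogens in soil under fescue. Mechanisms involving the grass, such as induced defences or a smaller supply of tissue, are then worth testing. They remain hypotheses, since a share can also fall when other fungi increase. Quantitative PCR and lesion scores would help show whether pathogen amounts and disease fell too.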